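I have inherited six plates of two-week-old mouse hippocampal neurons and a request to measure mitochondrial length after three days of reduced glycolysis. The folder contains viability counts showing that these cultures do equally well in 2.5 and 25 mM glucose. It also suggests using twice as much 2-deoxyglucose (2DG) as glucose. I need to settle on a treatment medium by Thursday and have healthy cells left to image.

The natural first choice is 2.5 mM glucose with 5 mM 2DG, since that glucose is tolerated and the drug dose sounds mild. But those counts were made without a competitor. With 2DG present, the same supply may no longer sustain the cells. Along a 1:2 series, I should expect more death toward the dilute end, despite the smaller dose.

I will therefore make 10/20 mM my leading candidate and test 5/10 and 2.5/5 beside it. Each gets a glucose-only well and a matched control with mannitol substituted for 2DG. My readout will be the fraction of Hoechst-stained nuclei that also take up propidium iodide, repeated across separate dissections. The evidence for any particular cutoff is slim, and our density and medium volume could shift it.

Since imaging is at 72 hours, the chosen mixture must match its control through 96. I also want to see NADH/NAD+ fall after roughly two hours in that exact medium, because survival tells me nothing about inhibition. If cells die, my next move is more glucose.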